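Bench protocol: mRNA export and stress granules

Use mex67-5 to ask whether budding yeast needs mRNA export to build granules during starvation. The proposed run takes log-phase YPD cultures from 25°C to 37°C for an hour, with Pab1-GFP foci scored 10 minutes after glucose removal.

1. Take wild type through the identical run first. That much heat inhibits granules on its own and can mimic a requirement for export.
2. If its response stays weak, substitute 10 minutes in prewarmed 37°C medium to limit heat exposure.
3. Confirm nuclear poly(A) RNA accumulation by oligo(dT) hybridization, since a brief shift isn't guaranteed to disable a given allele.
4. Attribute missing granules to Mex67 inactivation only if export is blocked and both shifted wild type and unshifted mex67-5 form them.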